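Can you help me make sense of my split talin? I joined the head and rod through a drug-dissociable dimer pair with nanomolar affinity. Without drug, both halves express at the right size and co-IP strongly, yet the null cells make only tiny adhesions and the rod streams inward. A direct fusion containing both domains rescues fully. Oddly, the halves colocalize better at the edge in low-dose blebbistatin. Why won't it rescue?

Your dimer is most likely pulling apart under load. Nanomolar affinity and co-IP reflect unloaded binding, whereas talin carries around 5 to 10 pN, sometimes more. That explains the rod streaming with actin, the improvement in blebbistatin and the successful direct fusion.

To check, image both halves during blebbistatin washout. The rod should leave as tension returns, with the head staying behind.

If you can use light, switch to head-mCherry-AsLOV2 and Zdk2-YPet-rod, split after residue 447. This pair holds talin's loads for minutes in darkness and releases under weak 458 nm pulses, most reliably with slow-rebinding AsLOV2(V416L). Confirm dark rescue, and avoid 488 nm imaging, which triggers release.

To keep drug control, try moving the attachment to the other terminus of one dimer partner, since pairs generally withstand shearing better than unzipping. In parallel, test a different pair or tandem copies, screening for rescue first and drug release second. Higher affinity alone may not help.

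If none holds, put a TEV site with inducible protease into your working fusion. You lose reversibility, but the link stays covalent until triggered. PhoCl is riskier, since in talin it may not release even under intense 405 nm light.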